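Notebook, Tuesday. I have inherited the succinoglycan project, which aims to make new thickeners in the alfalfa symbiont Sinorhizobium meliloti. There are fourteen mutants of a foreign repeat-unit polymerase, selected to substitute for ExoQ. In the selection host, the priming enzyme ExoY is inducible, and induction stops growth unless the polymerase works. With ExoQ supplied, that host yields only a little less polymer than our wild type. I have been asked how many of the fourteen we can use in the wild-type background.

Above all, I need to test each mutant in cells where exoY has its own regulation. Until then I have no number to give.

I am tempted to say nearly all, given how close the yields are. But both yields came from cells using ExoQ. They tell me nothing definite about how much activity a feeble polymerase needs to keep intermediates from piling up. Perhaps these mutants only just survive, or perhaps a downstream limit hides a larger precursor supply in the wild type. I have evidence for neither, but I cannot treat the small yield gap as the extra work required.

So I will start the test strain today, with native exoY and an inducible exoQ at another site. Keeping that copy on, I will put each mutant at the normal exoQ locus with the original promoter and ribosome-binding site. Without that cover, I might recover only suppressors.

While the strain is being built, I will throw out any isolate that makes no succinoglycan and retransform the other alleles into a fresh selection host. That confirms rescue there and nowhere else. I will also measure polymer per cell mass, colony size and cell shape against wild type and the selection host carrying ExoQ. Poor yield would make me wary even of a healthy-looking streak.

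Then every confirmed allele gets a dilution series with and without inducer, next to ExoQ and the unmutated foreign polymerase. I will note colony size and divide uninduced by induced counts, looking for values near one. For those that pass, I will delete the inducible exoQ, in case leakage is helping, and check that succinoglycan is still made.

My report will give one tally for each background. I know of no reliable transfer rate for polymerases, so I will warn the group that we could be left with only a few.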